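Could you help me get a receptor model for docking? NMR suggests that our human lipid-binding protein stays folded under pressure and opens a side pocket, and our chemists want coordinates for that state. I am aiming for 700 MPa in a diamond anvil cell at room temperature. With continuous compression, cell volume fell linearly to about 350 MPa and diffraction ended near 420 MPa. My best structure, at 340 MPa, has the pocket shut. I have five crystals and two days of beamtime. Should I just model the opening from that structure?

Try for experimental coordinates first, by parking a crystal near 280 MPa for the first night. Your present structure probably precedes the transition, so docking would depend on a pocket you had guessed.

The cutoff at 420 MPa may reflect your schedule. A quick ascent is thought to leave neighboring molecules in different conformations, ruining the lattice before it can switch as a whole. Going straight to 700 MPa and waiting there gambles on a ruined crystal recovering.

Before traveling, stabilize the crystals in your pressure medium and solve an ambient structure in that medium. This matters especially with concentrated PEG, which can bind and order loops around a pocket.

On the first day, take a fresh crystal to 280 MPa. That is two-thirds of your observed threshold and comfortably inside the linear range. Use this figure in preference to one from NMR, since crystal contacts shift the equilibrium. Leave it for 12–16 hours, and carry on even if the pattern looks weaker. If you can borrow a second cell, start a backup at the same time.

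Next morning, read the pressure again and work up to 700 MPa. I would try 50 MPa every 5–10 minutes, although that pace is untested. Let the pressure and unit cell settle, then collect. If the spots vanish, give the backup a longer wait, or try a fresh crystal at a different holding pressure on the second night.

Before docking, graph volume against pressure. A break in the trend, even an upward one, supports a transition. Then compare the new model with your ambient and 340 MPa structures, and release it only if the density clearly shows an open pocket.

This approach has little evidence across different proteins, so your first crystal is the test. It is unlikely to work if the open form cannot fit your crystal packing, in which case I would look for another crystal form.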